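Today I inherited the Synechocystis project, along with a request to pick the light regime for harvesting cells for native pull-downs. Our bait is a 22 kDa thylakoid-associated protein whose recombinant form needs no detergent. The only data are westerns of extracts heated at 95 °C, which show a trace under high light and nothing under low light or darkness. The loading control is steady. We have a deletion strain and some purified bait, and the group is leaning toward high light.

A band reports only the protein that remains detectable after sample preparation. For a membrane-associated protein, boiling in SDS can reduce that amount to nothing, even if it is small, globular and easy to purify. Our blank conditions might therefore contain usable bait. The steady loading control cannot reassure me, because that protein may tolerate heat. Before choosing a regime, I need to test the heating step.

First, I'll sonicate high-light wild-type and deletion cells on ice with protease inhibitors. Unheated samples get no help from boiling in breaking cells or stopping proteases.

Next, I'll add reducing Laemmli buffer and split each extract. One portion will sit on the bench for 10–15 minutes, while another gets 95 °C for 5 minutes. If lanes allow, a third gets 37 °C for 10 minutes. These are customary starting values.

Then I'll promptly run equal amounts on a single gel, including purified bait given each treatment. A boiled standard alone would leave me unable to tell heat loss from a weak antibody.

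I'll count a band only if the deletion strain lacks it, since unheated bait may run away from 22 kDa. The treatment with the strongest specific band becomes our protocol. If boiling does just as well, it stays. Evidence for heat loss in proteins like ours is slim, and aggregation is only a plausible explanation, so I won't assume the outcome.

Should every extract be blank, I'll examine unboiled membranes and spike known amounts of bait into unboiled extract to establish a detection limit. My report would then say "not detected." Overexpressing a tagged copy might give a signal, but it would not establish native expression, and the excess could spill into the soluble fraction.

Finally, I'll repeat all three light regimes with the chosen preparation and recommend a harvest condition from that blot.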